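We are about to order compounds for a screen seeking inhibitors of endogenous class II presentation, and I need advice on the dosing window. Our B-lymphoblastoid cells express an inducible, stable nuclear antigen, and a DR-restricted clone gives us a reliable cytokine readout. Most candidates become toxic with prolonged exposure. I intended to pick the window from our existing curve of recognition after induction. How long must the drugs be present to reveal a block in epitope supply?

Base the window on recovery in cells already loaded with antigen. Your induction curve includes a wait for protein that can last days, and following it could mean needlessly toxic exposures.

First, grow induced cells until presentation is steady. Rinse with PBS and incubate in citrate/phosphate, pH 3.1 (0.131 M citric acid, 0.066 M Na2HPO4), keeping them on ice for 20 minutes. This can take away existing class II recognition, just as it does class I, and the surviving cells resume presentation.

Next, neutralise with abundant complete medium, wash thoroughly and culture without drugs. Draw samples straight away, during day one and on subsequent days. Give each 10 minutes in 1% paraformaldehyde and 10 in 0.2 M glycine, then wash. Assay below saturation, expressing responses as a fraction of unstripped controls after removing antigen-negative background.

Choose the earliest time with clear, reproducible recovery, and compare compounds with vehicle over that interval after stripping.

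Only a few epitopes support this approach. Before ordering, make sure yours initially vanishes and that treated cells remain viable and present added peptide.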